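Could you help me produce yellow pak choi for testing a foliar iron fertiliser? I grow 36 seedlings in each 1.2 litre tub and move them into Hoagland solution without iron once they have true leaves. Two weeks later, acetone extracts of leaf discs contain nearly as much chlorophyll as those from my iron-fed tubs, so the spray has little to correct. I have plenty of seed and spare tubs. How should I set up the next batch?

Try far fewer seedlings per tub, since yours have only about 33 ml apiece. In Arabidopsis, iron-deficiency yellowing seems to come partly from manganese and zinc, which enter through transporters switched on by iron starvation. Crowded plants each get less of both and stay greener. Sowing more thickly to use up leftover iron could therefore set you back.

Pak choi acquires iron in the same general way, but applying this to your crop is an extrapolation, so begin with a pilot.

1. Set up replicate tubs with 3, 12 and 36 seedlings, giving 400, 100 and about 33 ml each. Include iron-fed tubs at every density.
2. Leave out iron alone, with manganese, zinc and sulphate at their usual levels.
3. Change all solutions on one schedule.
4. Measure chlorophyll per area in leaves that formed after transfer, and adopt the density that separates best from its controls.

I would expect three per tub to yellow most. If those stay green too, have leaf manganese, zinc and iron analysed before hunting for stray iron.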